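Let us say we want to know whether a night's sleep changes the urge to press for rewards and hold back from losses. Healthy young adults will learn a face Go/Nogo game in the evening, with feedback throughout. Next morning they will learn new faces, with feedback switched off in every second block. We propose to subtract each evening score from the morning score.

Each score comes from four accuracies: go-to-win plus nogo-to-avoid, minus go-to-avoid and nogo-to-win. In healthy young adults learning faces, this Pavlovian bias is roughly 40% higher in the alternating blocks without feedback. Our morning average could therefore manufacture a sleep effect.

So score the block types separately and inspect all four accuracies. Order might contribute, so before any pooling, drop the opening block and compare no-feedback blocks with the mean of their two feedback neighbors. For the overnight comparison, use the morning's feedback blocks and the corresponding evening blocks.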